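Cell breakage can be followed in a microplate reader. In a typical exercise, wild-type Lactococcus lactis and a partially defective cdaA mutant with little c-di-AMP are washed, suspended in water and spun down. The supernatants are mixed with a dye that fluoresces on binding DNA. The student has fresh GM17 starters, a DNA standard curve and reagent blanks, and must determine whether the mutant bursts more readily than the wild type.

Most people would simply subculture into more GM17, perhaps adding salt to support the mutant. Both choices can make the strains read alike, because the medium before harvest affects how many cells later burst, probably by setting their turgor. A sensitive reader cannot detect lysis that never happened. Instead, dilute both starters 1:100 into unsalted glucose-yeast extract broth, grow to an OD600 of about 0.5, and then wash and shock. Expect more fluorescence from the mutant. Reserve 0.05-0.2 M NaCl for parallel mutant cultures, whose signal should fall.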